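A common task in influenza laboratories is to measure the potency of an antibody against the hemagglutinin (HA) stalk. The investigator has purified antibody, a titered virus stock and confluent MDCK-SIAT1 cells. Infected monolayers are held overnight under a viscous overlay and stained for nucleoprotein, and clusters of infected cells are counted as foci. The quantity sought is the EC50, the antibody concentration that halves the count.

The most important step is to put antibody in the overlay. Because stalk antibodies block fusion, preincubating them with virus and washing after adsorption seems sufficient. However, a focus also requires spread, which antibody can restrict only while it is present. Washout can inflate the EC50 roughly tenfold, whereas skipping preincubation may change little.

Adsorb enough virus for 30 to 60 foci per well of a 24-well plate for one hour at 37°C. Replace it with 0.5% Avicel containing antibody at full final concentration, using eight threefold dilutions centered on the expected EC50. Stain after 16 to 20 hours and count clusters of at least five cells, a threshold fixed beforehand. Fit percent inhibition, 100 × (1 − treated foci / untreated foci), against log concentration. Report the timing and threshold.

Evidence for omitting preincubation is narrow, so first compare continuous, overlay-only and washout exposure in triplicate. Omit it if the first two EC50s agree within replicate variation. Do not assume this applies to attachment-blocking antibodies, single-cycle assays or counts of individual cells.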